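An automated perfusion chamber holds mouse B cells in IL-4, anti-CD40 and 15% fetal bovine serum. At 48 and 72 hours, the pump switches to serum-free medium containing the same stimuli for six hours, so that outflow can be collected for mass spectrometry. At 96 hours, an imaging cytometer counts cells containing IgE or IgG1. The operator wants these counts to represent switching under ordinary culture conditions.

Let C be the IgE-positive percentage under continuous serum. Collection flushes away serum glucocorticoids, which support IgE switching, leaving a lower percentage, U. IgG1 hardly responds and so conceals the loss, C − U.

Supplying steroid during collection gives S, a gain of S − U. The fraction restored is therefore (S − U) / (C − U).

Measure all three in chambers with matched cells, flow and solvent. Start with 100 ng/mL corticosterone or dexamethasone, which adds no protein to the outflow, and adjust until the ratio approaches one.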